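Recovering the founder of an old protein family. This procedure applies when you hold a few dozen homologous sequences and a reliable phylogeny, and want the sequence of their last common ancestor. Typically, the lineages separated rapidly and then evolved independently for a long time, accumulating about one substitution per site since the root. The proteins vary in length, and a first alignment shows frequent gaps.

1. Align with MAFFT L-INS-i (E-INS-i for several domains), which tends to recover roots better than phylogeny-aware aligners.
2. Cross-check with PRANK, supplying your phylogeny, which helps it. Withhold that guide from PAGAN and Clustal Omega, because even a correct tree can worsen their roots.
3. Reconstruct both untrimmed alignments on your phylogeny, so that disagreements reveal alignment uncertainty.
4. Distrust overlong ancestors, because splitting homologous residues across columns appears more damaging than overmerging.
5. Settle close choices by simulating on your own tree, since this advice rests on limited simulations.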